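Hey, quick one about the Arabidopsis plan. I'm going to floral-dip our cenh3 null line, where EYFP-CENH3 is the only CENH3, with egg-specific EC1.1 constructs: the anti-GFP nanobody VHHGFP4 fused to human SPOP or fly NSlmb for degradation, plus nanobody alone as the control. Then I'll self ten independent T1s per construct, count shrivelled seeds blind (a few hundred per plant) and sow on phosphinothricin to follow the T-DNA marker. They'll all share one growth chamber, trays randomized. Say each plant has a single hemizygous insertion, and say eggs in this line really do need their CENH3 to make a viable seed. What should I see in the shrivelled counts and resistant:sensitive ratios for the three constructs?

I'm picturing an egg that inherits the T-DNA, as half will. EC1.1 switches on after the gametophyte's divisions, so the egg forms normally, then loses EYFP-CENH3 while awaiting fertilisation. On your premise, its seed fails. Pollen doesn't express the construct and should transmit it normally.

Could SPOP or NSlmb kill eggs by degrading something else? That would need to be highly penetrant to mimic your result. With their substrate-binding domains replaced by the nanobody, I think that's unlikely, though the same constructs in wild type would check it. Could the nanobody alone disable CENH3? It binds the tag without recruiting a ligase, so I'd expect little effect.

That leaves the non-carrier eggs in the degrader plants, and half of those receive carrier pollen.

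So I'd expect about 50% failed seeds and 1:1 resistant:sensitive among germinated seedlings for both SPOP and NSlmb, against background shrivelling and 3:1 for nanobody alone. Weakly expressing insertions should fall between these: killing half the carrier eggs gives 25% failure and 2:1. I'd count tiny aborted remnants along with the shrivelled seeds, and keep non-germinating seeds out of the sensitive class.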